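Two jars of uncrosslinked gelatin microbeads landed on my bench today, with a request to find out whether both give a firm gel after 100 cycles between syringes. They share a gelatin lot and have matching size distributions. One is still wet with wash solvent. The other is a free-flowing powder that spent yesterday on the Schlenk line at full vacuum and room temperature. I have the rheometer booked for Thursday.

I am tempted to pump down the second batch too, but high vacuum slows water uptake without any heating, and beads must hydrate before shear can join them. Such brief mixing could make good beads look poor.

The wet batch will therefore air-dry for 24 hours at atmospheric pressure, 25 °C and roughly 25% relative humidity, ready for immediate mixing. The pumped powder will sit in water for an hour before my first stroke. I will also soak some air-dried beads for that hour, so that I can compare the jars fairly.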